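Things pile up when they leave slowly, even if few arrive. In maturing mouse cortex, sister astrocytes still sit in pairs after division has nearly ended. Pairs separate more slowly with age, and some probably never do, so counting them exaggerates new divisions.

Likewise, mice with poorly moving macrophages can have normal numbers of them in an inflamed abdomen. Slow departure possibly offsets slow arrival, in which case a simple head count conceals a real defect in migration.

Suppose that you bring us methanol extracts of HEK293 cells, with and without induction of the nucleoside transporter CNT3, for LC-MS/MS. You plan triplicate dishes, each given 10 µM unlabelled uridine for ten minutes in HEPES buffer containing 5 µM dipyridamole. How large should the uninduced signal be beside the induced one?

Your extract is another head count taken with departures hindered, which tends to overstate arrivals. Dipyridamole shuts the equilibrative carriers ENT1 and ENT2, so uridine, including the cells' own, may linger as the paired astrocytes do. That explanation is unproven, but the high control would understate your induction.

Expect controls at about a tenth of the induced signal, against a twentieth without inhibitor. Dipyridamole doubles one signal while almost quadrupling the other. Use 50 nM nitrobenzylthioinosine (NBMPR) as your starting choice, since it keeps controls low. Send us all three conditions, with substrate-free blanks for each, and select by ratio. Select afresh for other substrates, because dipyridamole does not raise gemcitabine controls.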